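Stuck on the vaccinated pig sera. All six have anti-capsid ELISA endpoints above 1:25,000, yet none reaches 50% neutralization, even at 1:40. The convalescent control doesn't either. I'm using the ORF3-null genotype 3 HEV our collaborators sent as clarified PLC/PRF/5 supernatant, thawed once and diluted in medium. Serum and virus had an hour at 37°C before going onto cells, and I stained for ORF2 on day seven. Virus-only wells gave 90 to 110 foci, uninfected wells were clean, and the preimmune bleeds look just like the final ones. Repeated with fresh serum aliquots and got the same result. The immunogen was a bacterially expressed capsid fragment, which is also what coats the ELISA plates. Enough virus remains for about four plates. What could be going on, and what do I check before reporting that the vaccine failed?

Don't report failure yet. Your convalescent control also failed, so the assay hasn't shown it can detect neutralization. I'd suspect the virus preparation first.

- The particles are most likely membrane-shielded. ORF3 normally drives envelopment, but PLC/PRF/5 cells can release quasi-enveloped virus without it, hiding the capsid from antibody. This may vary by strain, so confirm the stock's identity and test it as below.
- Secreted ORF2 may be soaking up antibody. It is abundant in supernatant and doesn't need ORF3 for release. Pelleting and washing by ultracentrifugation removes it but leaves the envelope. Washed-cell lysate virus may solve both problems, but needs checking too.
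- The control may be weak and the vaccine antibodies non-neutralizing. Your ELISA could be detecting misfolded fragment, tag or E. coli contaminants, so retest on VLPs from insect or mammalian cells.

Start by stripping an aliquot with 1% sodium deoxycholate for 2 hours at 37°C. Spin in a 50 kDa ultrafiltration unit (3,300 × g, 10 minutes) and retitrate the retained virus. Add buffer exchanges if identically processed medium harms the cells. Meanwhile, run the VLP ELISA and an ORF2 antigen ELISA on the stock.

Then spend one plate comparing mock-treated, washed and stripped virus at similar focus counts. Test each against a proven neutralizing antibody, the convalescent serum, and pooled preimmune and final bleeds at 1:40 and 1:400, with its own virus-only wells. Rescue by washing points to soluble ORF2, while rescue only after detergent points to membranes.

Save the remaining virus for titrating individual pigs. If the controls then work and the final bleeds don't, report no detectable neutralization at 1:40. Either way, titres against stripped virus don't settle whether the pigs are protected.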